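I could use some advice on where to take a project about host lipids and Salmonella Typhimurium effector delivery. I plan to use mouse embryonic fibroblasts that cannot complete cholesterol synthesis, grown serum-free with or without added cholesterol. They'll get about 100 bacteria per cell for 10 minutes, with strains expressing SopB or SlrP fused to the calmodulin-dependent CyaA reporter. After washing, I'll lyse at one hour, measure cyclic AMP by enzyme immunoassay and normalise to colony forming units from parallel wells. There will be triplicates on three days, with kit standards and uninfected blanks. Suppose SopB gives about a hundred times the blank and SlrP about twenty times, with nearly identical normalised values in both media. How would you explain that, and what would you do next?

I first ask where the cyclic AMP comes from. CyaA needs host calmodulin, so reporter left inside bacteria should contribute very little. Could infection or cholesterol deprivation raise the cells' own production instead? An effect of the medium would appear in its uninfected blank. Infection alone isn't covered by that blank, but it would have to raise cyclic AMP twentyfold to a hundredfold within an hour, and differently for the two fusions. That is far more than I would expect from Salmonella in fibroblasts, whereas delivered cyclase readily explains it.

Next I consider the denominator. If cholesterol loss reduced both delivery and bacterial association, dividing by colony counts could hide a defect per well. The two would have to fall in close proportion for both effectors, and nothing here suggests that they have. Looking at the raw cyclic AMP and counts separately will settle it without another experiment.

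Then I think about what these membranes contain. Cells blocked late in cholesterol synthesis accumulate precursor sterols, such as desmosterol if the block is at DHCR24. A precursor could well support insertion of the translocon, which limits how broadly I would phrase the conclusion.

My reading is that both effectors are delivered, and that delivery per bacterium does not need cholesterol itself in these cells. The fivefold gap between SopB and SlrP could reflect expression, secretion or fusion activity. I would next ask whether any sterol is needed: confirm the sterol composition by mass spectrometry, acutely deplete it with methyl-beta-cyclodextrin while monitoring membrane integrity, and restore either cholesterol or the precursor. An invA mutant carrying each fusion would assign delivery to SPI-1. Loss and rescue by either sterol would indicate a general sterol requirement, while unchanged delivery after substantial depletion would turn me towards other lipids or later stages of infection.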